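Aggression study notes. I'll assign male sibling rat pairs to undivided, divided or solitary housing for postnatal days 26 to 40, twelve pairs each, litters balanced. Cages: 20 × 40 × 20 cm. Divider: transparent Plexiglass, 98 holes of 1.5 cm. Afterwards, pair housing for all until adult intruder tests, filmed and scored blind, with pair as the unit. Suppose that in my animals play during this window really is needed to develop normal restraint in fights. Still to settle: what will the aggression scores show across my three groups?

The perforated divider lets siblings see, hear, smell and nose each other, but 1.5 cm holes are too small for rats of this age to pass through. Pouncing, wrestling and pinning need whole-body contact, so divided pairs lose play just as solitary rats do, while keeping much of their sensory company. Undivided pairs can play normally.

Pair housing after day 40 will allow some later play, which could shrink the differences if it substituted for the missed experience. However, if play within this window is required, later play cannot make up for it, and the shared housing ensures that nobody is tested while still isolated.

I therefore expect the lowest aggression scores in undivided pairs and elevated scores in both divided and solitary animals. Poor restraint should appear as readier escalation, more biting and continued attacks on a submissive intruder. Solitary rats may score higher still if losing sensory contact adds its own effect. The key comparison is divided against undivided, where aggression should rise despite a sibling's constant presence.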